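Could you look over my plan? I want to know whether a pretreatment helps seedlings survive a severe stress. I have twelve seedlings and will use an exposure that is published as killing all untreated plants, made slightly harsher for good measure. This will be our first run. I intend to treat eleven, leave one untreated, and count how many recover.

Randomize six seedlings to treatment and six to control, and expect some controls to live. The published claim may rest on a single plant, whose death is compatible with untreated survival as high as 95%. Even your harsher exposure could leave half alive. A lone control would then die half the time, making a useless pretreatment look protective. Compare the two groups with Fisher's exact test and report both counts. Six per group detects only very large effects, so grow more if you can. Distinguishing 90% survival from 50% takes about 26 per group.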